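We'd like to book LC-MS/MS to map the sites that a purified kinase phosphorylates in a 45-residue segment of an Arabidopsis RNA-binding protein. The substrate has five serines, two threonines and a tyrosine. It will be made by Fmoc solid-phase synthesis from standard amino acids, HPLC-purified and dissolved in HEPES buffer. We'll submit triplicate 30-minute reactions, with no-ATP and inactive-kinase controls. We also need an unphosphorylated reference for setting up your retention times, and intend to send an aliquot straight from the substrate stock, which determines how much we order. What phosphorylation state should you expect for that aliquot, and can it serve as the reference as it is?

A chain assembled from standard Fmoc amino acids has never met a kinase or a phosphorylating reagent. Its five serines, two threonines and tyrosine are built in with protected side chains, which return to free hydroxyls on cleavage. The Arabidopsis sequence brings none of the plant's modifications with it, and neither HPLC purification nor HEPES can add a phosphate.

What else separates the stock from the unmodified substrate left in a reaction? The stock lacks enzyme, ATP and magnesium, and it skips the 30-minute incubation. On a reversed-phase column, the salts and nucleotide mostly elute early or are removed by desalting, so they should have little effect on the retention of a long peptide. They could alter signal intensity, but you are using this aliquot to locate a peak. Any small shift caused by enzyme or incubation would show in the inactive-kinase control, which also contains unphosphorylated substrate.

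Could synthesis by-products mislead us? A 45-residue peptide may retain some deletion sequences or oxidized material after purification. Those would be common to the stock and the reactions, and accurate mass and fragmentation would distinguish them from the intended sequence and from a phosphate addition of 79.966 Da. Phosphorylated material arriving with the kinase preparation cannot affect an aliquot that never touches it.

The one difference that retention time would certainly register is digestion. With eight candidate sites, we may cut the substrate to localize the phosphates, and an intact 45-mer would say nothing about where its fragments elute. That is a matter of handling at our end, and it requires no different starting material. Phosphatase treatment would have nothing to remove, and a separately synthesized reference would only duplicate what you already have.

Expect the aliquot to be fully unphosphorylated, and send it straight from the stock as planned. We will give it the same preparation as the reactions, including any digestion. Order enough for the triplicates, both controls and that one small aliquot, with your usual allowance for handling losses.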